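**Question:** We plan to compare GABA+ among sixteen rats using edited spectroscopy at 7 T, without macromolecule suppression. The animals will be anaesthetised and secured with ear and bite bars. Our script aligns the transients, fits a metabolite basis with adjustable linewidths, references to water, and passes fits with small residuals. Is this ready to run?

**Best answer:** Most people would ask about head movement, but your restraint and anaesthesia largely deal with that. I would look at the combination of missing terms and adjustable shapes, because a fit will distort what it has to cover what it hasn't. When plastics take up pollutants, for instance, a curve that omits the initial burst can still match well by exaggerating the rate constant.

Your missing term is co-edited macromolecules, and your adjustable shape is GABA. In some fits of human 3 T spectra, notably with default QUEST, GABA probably spreads over both these and an unrelated 3.2 ppm feature, giving tidy residuals but high estimates that track individuals less well. Whether your rats' spectra do this needs checking, as your script would pass them anyway.

Base acceptance on what GABA actually covers. Draw the components and baseline over a mean pilot spectrum. Try a two-proton macromolecule Gaussian at 3.0 ppm with a stiff baseline, summing it with GABA, but establish its width yourself, since the recommended 14 Hz is for 3 T. Favour a fit that keeps both components off 3.2 ppm, even if it leaves a bump.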